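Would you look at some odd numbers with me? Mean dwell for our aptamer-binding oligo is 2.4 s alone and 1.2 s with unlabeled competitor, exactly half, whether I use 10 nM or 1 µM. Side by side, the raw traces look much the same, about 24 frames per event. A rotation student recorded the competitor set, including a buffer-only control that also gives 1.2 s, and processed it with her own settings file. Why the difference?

My best bet is that her settings file has the wrong frame interval. At 24 frames per event, 2.4 s means 100 ms per frame and 1.2 s means 50 ms. Her buffer-only control is also halved, so the competitor isn't responsible.

I'd check in this order:

1. Compare the frame interval in each settings file with the timestamps in the raw movies. Use the actual time between frames, which can exceed the exposure, particularly with alternating lasers. If both sets were recorded at 100 ms, correct her file and rerun it.
2. If she really recorded at 50 ms, check that you didn't too, since your 2.4 s could be the wrong number. If the intervals truly differ and both files are right, a constant 24 frames suggests bleaching after a similar light dose, or event detection setting the length. Vary laser power at a fixed frame rate to test for bleaching.
3. If the timing all agrees, run one movie through both files and compare thresholds, gap bridging and minimum event length. Splitting events shortens dwells, though it would hardly ever give exactly half.

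You probably won't need new data. Once it's corrected, expect the same dwell with and without competitor, as is normal for simple competition. Look for its effect in longer waits between events, and have the script read timing from the metadata in future.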